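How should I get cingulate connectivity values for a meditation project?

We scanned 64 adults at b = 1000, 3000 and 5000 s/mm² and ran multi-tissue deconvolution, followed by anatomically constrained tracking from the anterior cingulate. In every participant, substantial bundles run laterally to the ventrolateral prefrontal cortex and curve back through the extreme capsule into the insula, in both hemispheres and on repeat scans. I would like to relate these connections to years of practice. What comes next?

Best answer: Keep your orientation distributions as they are, and take your densities from ordinary tracking.

These connections can go missing when the cingulum, forceps minor and anterior thalamic radiation dominate the orientations in deep frontal white matter. Streamlines then get carried forward or backward instead of crossing laterally. In that situation, dividing each direction's amplitude by its across-participant standard deviation in the crossing region can help recover them. You already see both routes in everyone, along the expected course and on repeat scans, so you have no missing pathway to recover. Reweighting would only add assumptions, particularly as it is untested with multi-tissue deconvolution.

I would proceed as follows.

1. Check that each person's cortical labels and tissue masks line up with the diffusion images, and define seeds and targets the same way throughout.
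2. Use probabilistic, anatomically constrained tracking for the densities. Keep the seeding rule, step size, curvature limit and amplitude cutoff identical across participants.
3. Select the streamlines reaching each target, separately for each hemisphere. Divide their number by the total generated from that cingulate seed, and record the region volumes, since larger targets tend to collect more streamlines.
4. Inspect trajectories with deterministic tracking. Probabilistic streamlines often stop early in the gray matter beside the narrow extreme capsule, so deterministic ones give a clearer view of the route.
5. Calculate agreement between the repeat scans. A bundle can be present every time while its density is still noisy.
6. Model density against years of practice, including age, head motion and region volume as covariates, and correct for the number of connections tested.

In your report, give the acquisition and tracking settings and say that both pathways were consistently reconstructed. Describe the values as streamline densities, because they do not count axons.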